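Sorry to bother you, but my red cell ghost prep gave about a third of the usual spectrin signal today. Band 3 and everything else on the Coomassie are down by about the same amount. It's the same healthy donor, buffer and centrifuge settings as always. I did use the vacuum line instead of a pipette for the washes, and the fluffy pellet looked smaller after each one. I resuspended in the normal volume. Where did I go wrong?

You almost certainly sucked up some ghosts with the vacuum line. The pellet is very loose, and yours shrank with each wash. Since spectrin, band 3 and everything else fell together, you have fewer membranes in the usual volume, with no sign of selective spectrin loss or degradation. It is easily done: losing about 30% at each of three washes leaves a third.

Today's prep should still be usable. Measure the protein and load your usual amount, which will be about three times the volume. If that will not fit, spin the ghosts down at your usual settings and resuspend in a third of the volume. If they are already in sample buffer, use a wider well or a more concentrated sample buffer for any remaining stock.

For the next prep:

- Go back to the pipette, drawing from the meniscus on the side away from the pellet.
- Leave a few millimetres of liquid above the ghosts, and add a wash if they are still pink.
- Remove the supernatant promptly, with the tube against a dark background, because the pellet gets harder to see as it whitens.
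- Keep the washes in a clean tube until you have checked the yield, so you can spin back anything you took by accident.

There is no need to change the buffer or centrifuge settings. If the spectrin to band 3 ratio looks normal at your usual protein load, carry on with the experiment.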